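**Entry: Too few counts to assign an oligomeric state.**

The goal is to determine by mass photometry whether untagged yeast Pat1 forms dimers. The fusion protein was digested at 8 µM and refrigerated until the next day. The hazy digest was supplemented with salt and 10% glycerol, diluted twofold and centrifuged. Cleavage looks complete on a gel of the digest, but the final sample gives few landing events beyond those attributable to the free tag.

**Likely cause:** Pat1 condensed and was removed by centrifugation. Its droplets form below 1 µM and withstand salt and glycerol, so twofold dilution achieves little. Arginine can dissolve them, but more is needed after a day than after an hour. The main remedy is to add arginine early.

**Procedure:** Treat these concentrations as starting points.

1. Leave most of the stock tagged. Cleave small portions at the intended working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Acidic buffer tends to promote condensation.
2. Within an hour of haze appearing, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM. Equalize protein concentrations, and include high-salt and glycerol tubes.
3. Examine each tube microscopically, then spin. Divide the supernatant's Pat1 band intensity by that of an equal unspun volume. Select the lowest dose giving a ratio near one.
4. If protein is scarce, confirm that the protease tolerates this dose and cleave in it. Include it throughout chromatography and clarification, or droplets may return.
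5. Alternatively, purify by condensation once a trial pellet has redissolved. Cleave without arginine, pellet promptly, rinse briefly and resuspend immediately in arginine. Concentrated stocks may require more. Clarify, saving every fraction until Pat1 is located.
6. Collect mass data that day. Dilute immediately before acquisition, and match residual arginine in the blank and calibrants.

**Before assigning a state:** Compare two residual arginine concentrations, because arginine may separate real dimers. Loss of droplets does not establish native folding, so check mass, aggregates and ideally binding against protein that never condensed.

**Limits:** Support comes from imaging a few proteins, so establish yield with your own gel. Yesterday's pellet may be fibrillar and unrecoverable. Although RNA can slow this aging, it would contaminate the stock.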